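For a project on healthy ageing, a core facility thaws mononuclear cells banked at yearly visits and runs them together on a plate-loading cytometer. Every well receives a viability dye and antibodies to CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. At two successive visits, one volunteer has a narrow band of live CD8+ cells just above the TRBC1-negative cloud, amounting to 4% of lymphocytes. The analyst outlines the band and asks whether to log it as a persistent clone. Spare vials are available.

The band is defined only by weak TRBC1 staining, and the wells contain no antibody against the alternative isoform, TRBC2.

**1. Why does that leave the proposed entry unsupported?**

Spurious dim subsets are common when TRBC1 is stained alone. They arise among both CD4+ and CD8+ cells, including in people without T-cell malignancy. Outlining a narrow band and then treating its narrowness as evidence is circular. Seeing it twice does not settle the matter, since the same stain can repeat the same artefact. The mechanism is not established, so there is no reason to think that a plate format prevents it.

**2. How should the spare vials be tested?**

First, stain cells from each visit with the existing markers, putting TRBC1 and TRBC2 in the same well. Select live, single T-cells and exclude γδ cells, which this assay cannot assess.

Next, gate the suspect population on other features, such as reduced CD5 or CD7 within the CD8+ compartment. Acquire at least 200 events there and display TRBC1 against TRBC2.

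Check that the background T-cells separate into two groups. Expect TRBC2-to-TRBC1 ratios of roughly one to two, and verify the cutoffs on similarly thawed controls.

Then divide TRBC2-positive by TRBC1-positive events in the suspect gate. Values under 0.18 or over 5.7 indicate restriction. If surface CD3 or TRBC is still faint or missing, repeat the stain cytoplasmically, and record absence of both isoforms as aberrant loss.

**3. What belongs in the database?**

For now, both visits should read "TRBC1-dim subset, 4% of lymphocytes, indeterminate for clonality". How often such subsets hide small clones is uncertain, so "negative" would also overstate the evidence. Vβ analysis or TCR gene rearrangement testing can help if TRBC2 is unavailable. Enter "T-cell clone of uncertain significance" only after restriction is demonstrated and the phenotype and clinical context have been reviewed.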